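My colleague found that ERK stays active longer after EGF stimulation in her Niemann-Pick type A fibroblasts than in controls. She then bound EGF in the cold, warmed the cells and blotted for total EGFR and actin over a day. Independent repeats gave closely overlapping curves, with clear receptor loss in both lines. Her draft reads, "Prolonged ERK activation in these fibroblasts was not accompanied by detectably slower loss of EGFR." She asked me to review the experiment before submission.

The design supports her sentence. An EGFR assay falls short when it is used to declare receptor degradation intact in general, or a treatment useless. Receptors take different routes, and a cell can clear one while retaining another. Precursors can also lack a defect that appears after differentiation. Her claim, however, concerns EGFR alone, in the same fibroblasts that show the signaling change. The standard assay measures exactly that, so I reviewed it in the ordinary way.

First, both lines should receive the same stimulus. Binding EGF at 200 ng/mL for 15 minutes at 4°C, then switching to ligand-free medium at 37°C, is a reasonable way to start uptake together. The dose should match her ERK experiment, because dose can affect how EGFR is sorted.

Second, the harvests should span the decline. Samples at 0, 0.5, 4 and 24 hours are a starting point, with extra ones if most of the loss falls between two harvests. Her controls show clear loss, so the stimulation worked.

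Third, the bands must be unsaturated. For each lane, she should calculate percent remaining as 100 × (EGFR/actin at time t) ÷ (EGFR/actin at baseline). Using each line's own baseline keeps a difference in starting abundance from looking like a difference in rate.

Fourth, she should plot the independent repeats and give the uncertainty in the difference between lines, so readers can see how small a delay she could have detected.

Finally, the wording should match the measurement. Total-protein blots show how much receptor remains without showing where it is, and her phrase "loss of EGFR" respects that limit.

I recommended submitting the sentence as written once these routine points were confirmed. She needs no second receptor or additional cell type to support it.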